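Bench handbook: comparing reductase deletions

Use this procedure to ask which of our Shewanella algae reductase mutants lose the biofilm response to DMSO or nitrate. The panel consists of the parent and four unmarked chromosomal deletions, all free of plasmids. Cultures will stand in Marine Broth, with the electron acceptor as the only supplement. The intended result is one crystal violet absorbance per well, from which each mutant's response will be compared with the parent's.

Whole-well totals are the right readout for this panel. They become unsafe in complementation assays where an empty vector raises S. algae baseline biofilm enough to hide a modest response. These strains carry no plasmid and receive no antibiotic or inducer, so neither vector-driven background nor weakening of the response by those factors applies.

1. Set up 200 µl cultures in 96-well plates with no acceptor, 35 mM DMSO or 35 mM sodium nitrate. The unsupplemented wells give each strain its own baseline.
2. Include uninoculated wells, because the plastic retains some dye.
3. Incubate at 30 °C for 24 h without shaking, so that all strains attach under the same conditions.
4. Rinse away loose cells, stain with 0.2% (w/v) crystal violet and rinse again, so that the signal reflects adherent material.
5. Dissolve each whole well's dye in 30% (v/v) acetic acid to obtain a uniform solution, and read OD590.
6. Subtract blanks and divide each acceptor reading by that strain's baseline. Report as defective the mutants whose response is reproducibly below the parent's.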